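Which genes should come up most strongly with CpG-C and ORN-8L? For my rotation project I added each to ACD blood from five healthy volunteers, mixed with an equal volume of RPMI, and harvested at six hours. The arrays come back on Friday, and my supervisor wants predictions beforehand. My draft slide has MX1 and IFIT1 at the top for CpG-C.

Both your agonists are oligonucleotides, and you put them in citrated whole blood. At six hours, expect mainly IL-1/NF-κB genes such as IL1B, IL6, and CCL3 from both, with little or no MX1 or IFIT1. Your slide fits isolated mononuclear cells (PBMCs). The small molecules R837 and R848 do induce interferon in such blood, so chemistry and matrix matter alongside the receptor. Labs report mixed results, so check by titrating both oligonucleotides in matched blood and PBMCs, with R848 and IFN-α controls, scoring inflammatory and interferon genes separately.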